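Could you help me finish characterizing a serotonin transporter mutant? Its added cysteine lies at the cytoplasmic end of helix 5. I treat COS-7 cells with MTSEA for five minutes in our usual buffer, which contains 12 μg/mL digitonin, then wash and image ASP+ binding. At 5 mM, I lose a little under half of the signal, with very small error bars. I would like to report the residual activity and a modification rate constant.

Both numbers depend on whether MTSEA reached the cysteine, so establish that first. Your inhibition is the fraction modified multiplied by the effect of modification. Despite its reputation for crossing membranes, MTSEA can leave many inward-facing cysteines untouched at 5 mM, and it can do so very reproducibly.

1. Run five-minute treatments with 1 μM to 5 mM MTSEA at 0, 12, 18, 25, and 35 μg/mL digitonin. Extend the range if inhibition is still growing.

2. Wash, image with 10 μM ASP+, and measure only the plasma membrane. Subtract the signal left with 10 μM fluoxetine, then normalize to reagent-free cells at the matching digitonin dose.

3. Keep the lowest dose that maximizes inhibition while those controls retain clear membrane binding.

4. At that dose, confirm that the parent lacking your cysteine reacts much more slowly.

Then calculate k = ln(2)/(300 s × IC50), with IC50 in molar units. Report residual activity only if it persists at a plateau for both digitonin and MTSEA.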